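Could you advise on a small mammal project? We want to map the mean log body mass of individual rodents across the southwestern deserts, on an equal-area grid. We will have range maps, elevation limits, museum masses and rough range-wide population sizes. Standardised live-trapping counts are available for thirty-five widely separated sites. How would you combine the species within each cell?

The awkward part is that you know who is present far better than you know how many. In any average, ignoring frequency does harm only when frequent items differ systematically from infrequent ones. If they don't, supplying poorly estimated frequencies just adds noise.

For you, the tempting estimate is population divided by range area. It would make a pocket mouse that swarms on sand equally influential on rocky ground, pulling the mean down where it barely occurs. You might then seek an ecological explanation for a pattern made by the weights.

In winter birds, treating all species present alike usually reproduces abundance-weighted counts as well as that estimate does, or better, probably because it promotes the wrong species. For rodents this is only a suspicion. Small species may really be the common ones, in which case an unweighted mean would run too high.

Make equal weights your starting map, and let the trapping data decide. Trim ranges by elevation and take the simple mean of log mass across each cell's species. Within each trapping site, correlate log abundance with log mass; a strong relationship warns that the traits of common species are underrepresented. Next calculate each site's observed mean as Σnt/Σn, with n the effort-corrected count and t the log mass. Regress both the equal-weight and population-weighted values on it, using identical species, and switch only if R² and slope show an improvement.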